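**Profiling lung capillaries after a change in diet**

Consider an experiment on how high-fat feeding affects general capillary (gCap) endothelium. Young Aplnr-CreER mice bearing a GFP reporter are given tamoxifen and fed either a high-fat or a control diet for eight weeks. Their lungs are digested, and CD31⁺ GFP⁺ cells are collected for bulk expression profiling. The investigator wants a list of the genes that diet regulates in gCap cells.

This gate enriches for gCap cells without ensuring purity. Arteries and veins account for approximately 4% of visible labeling, although histology may miss minute vessels and does not measure sorted purity. Changes in their contribution can imitate dietary regulation, and Gpihbp1 offers no reassurance because labeled venules also transcribe it.

Where this could alter a conclusion, pilot an additional CD157⁻ Kit-high gate under both diets. Trust it only when independent venous (Slc6a2, Amigo2) and arterial (Gja5) transcripts are depleted relative to the parent gate. Failing that, report the material as gCap-enriched Aplnr-lineage endothelium.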